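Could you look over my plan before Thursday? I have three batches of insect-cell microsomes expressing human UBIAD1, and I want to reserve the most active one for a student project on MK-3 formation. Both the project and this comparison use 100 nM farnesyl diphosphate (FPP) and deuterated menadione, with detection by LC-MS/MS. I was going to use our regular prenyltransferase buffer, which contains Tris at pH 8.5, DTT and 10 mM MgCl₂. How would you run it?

The way microsomal UBIAD1 responds to added magnesium depends on its prenyl donor. With geranylgeranyl diphosphate, the supplement suppresses MK-4 formation, so that reaction is best started with none. With geranyl diphosphate or FPP, product formation increases up to 30 mM. You are using only FPP, so your regular buffer is suitable and you can go ahead.

1. Measure the protein concentration of each batch, and thaw all aliquots in the same way.
2. Make one supply of 100 mM Tris-HCl, pH 8.5, with 10 mM MgCl₂ and 1 mM fresh DTT. Expect no detectable activity if you forget the DTT.
3. Set up replicate 1 mL reactions containing 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM FPP.
4. Include mock-infected microsomes and DTT-free tubes. Both should give little product.
5. Incubate for three hours at 37 °C. Stop some extra tubes earlier to confirm that product accumulates steadily, since a plateau could hide differences between batches.
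6. Stop with ethanol, add internal standard, extract with hexane and quantify labelled MK-3.
7. Subtract the mock background, then divide the amount of product by incubation time and protein mass. Reserve the batch with the highest value, treating differences within replicate scatter as ties.

Record the donor and magnesium concentration beside each activity, so that the student knows what the numbers describe.

Laboratories do not all find the same optimal conditions for this enzyme, and preparations can differ. As a routine check on new material, include a short pH series and tubes with 0, 0.1, 1, 10 and 30 mM added MgCl₂. These can run alongside Thursday's comparison.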